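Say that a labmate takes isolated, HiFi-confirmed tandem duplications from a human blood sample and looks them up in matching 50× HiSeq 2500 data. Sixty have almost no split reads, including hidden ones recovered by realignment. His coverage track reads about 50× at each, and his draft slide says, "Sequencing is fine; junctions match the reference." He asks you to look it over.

Neither claim follows. Depth includes noisy reads and reads missing the junction. Around three in four unsupported human duplications have junctions Illumina reads could distinguish, yet correct crossing reads are usually scarce.

He should build and validate each HiFi allele, then measure two things. One is the fraction of read-length breakpoint windows aligning better to the reference with the duplication added than without. The other is the number of real reads crossing that allele's breakpoints flawlessly.

A fraction of at least 0.5 with under five flawless reads points to inadequate clean coverage. He should reserve "uninformative junction" for fractions below 0.3.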